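Probably fewer than one in a hundred copies of the TSC protein complex are bound to the kinase Akt. Insulin markedly alters the subunit makeup of that bound pool, yet isolating all the complexes shows no change, because untouched copies dominate. In general, an effect shrinks when measured together with material that doesn't share it.

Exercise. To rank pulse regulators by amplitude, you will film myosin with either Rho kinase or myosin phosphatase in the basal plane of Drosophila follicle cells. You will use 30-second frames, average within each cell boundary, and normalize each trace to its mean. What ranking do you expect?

Solution. The boundary takes in everything, as isolating all the complexes does, while the myosin patch resembles the Akt-bound pool. Protein arriving from outside the plane still raises the average, but protein moving within it does not. Which regulator does which must be known from observation. Rho kinase shows net recruitment and will rank first, while phosphatase will misleadingly score near zero.

Phosphatase actually pulses by redistributing toward the myosin patch, and losses elsewhere balance that gain. To see this, centre a small square on the time-averaged medial myosin patch, inside its half-maximum contour. Hold it in place relative to the cell, and report each regulator's amplitude for both the square and the whole cell.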